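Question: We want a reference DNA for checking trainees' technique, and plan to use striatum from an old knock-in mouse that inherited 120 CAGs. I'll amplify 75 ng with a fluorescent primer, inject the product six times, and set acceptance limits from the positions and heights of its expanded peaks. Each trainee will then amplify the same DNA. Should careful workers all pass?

Best answer: Your six readings all descend from one reaction, while each trainee starts a new one. Limits calculated with a step held constant omit whatever variation that step contributes. Cancer statisticians meet this when two ways of quantifying a weakly expressed gene give different survival estimates for the same patients, possibly because there are so few reads to assign. Neither confidence interval includes the processing choice.

Your limits would describe only the electrophoresis, so expect competent people to fail. Although 75 ng holds about 10,000 genomes, local peaks in the expanded region change position and height between PCRs, possibly because few long templates actually amplify.

The evidence is too thin to supply a tolerance, so measure your own. Run about eight independent PCRs, normalise each trace to its total area, and match the peaks. Record each one's mean position and height, their standard deviations, and how many reactions show it. Base your limits on that spread, using only peaks that recur.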